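After a few days in the inhibitor flavopiridol, a zebrafish larva can have normal phosphorylation of the drug's target pathway again, even with daily redosing. Feedback may be raising the amount of the inhibited kinase. Late changes in gene expression are then easily misread.

Infected cells offer another example. A compound that stops their compartments acidifying can sharply lower virus yield when added midway through replication, yet leave it normal when present all along, possibly through compensation. Both systems may be escaping a treatment that nobody has withdrawn.

Exercise.

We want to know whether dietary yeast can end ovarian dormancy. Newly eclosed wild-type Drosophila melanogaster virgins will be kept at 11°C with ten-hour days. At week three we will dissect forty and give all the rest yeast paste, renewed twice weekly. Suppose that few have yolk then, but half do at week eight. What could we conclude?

Solution. Cold and short days stand where the two drugs stood, and yolk production is the process that may escape. The design credits all recovery to yeast, so it could report an effect where none exists.

We could conclude only that yolk returned. With no supplement or rewarming, roughly half of such females have yolk at one to two weeks, very few near three weeks, and about half again at six to nine. The supposed result matches this course, whose mechanism remains uncertain.

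First locate this strain's temporary window of deep arrest by dissecting at weeks 0, 1, 2, 3, 4, 6 and 9. At the minimum, assign vials randomly to yeast or plain food. Compare at least four groups of ten per diet on the same later dates, and credit yeast only with the excess over those controls.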